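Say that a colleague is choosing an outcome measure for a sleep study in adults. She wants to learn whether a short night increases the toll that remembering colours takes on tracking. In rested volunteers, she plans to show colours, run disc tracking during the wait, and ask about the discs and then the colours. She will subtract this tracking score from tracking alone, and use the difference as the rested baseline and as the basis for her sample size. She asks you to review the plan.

The usual approach of filling a memory delay with tracking often yields no tracking cost, although memory suffers. Answering about the discs first makes this especially likely, and equating difficulty does not repair it. She could end up planning a whole study around a baseline near zero, and wrongly describing rested people as able to carry colours at no expense.

She should measure the baseline with a procedure that reveals both costs. After calibrating each task to about 70% correct per volunteer, she should present colours and tracking targets at the same moment. When the motion ends, both probes should appear together, followed by just one question picked at random. Single-task blocks need the same displays, with about 250 responses per task and load from each person.

Rested adults should lose something like 10 to 20 percentage points on each task. She should calculate each person's costs as logit(single accuracy) minus logit(dual accuracy), where logit(p) = ln[p/(1−p)], and use their spread, together with the smallest sleep effect worth detecting, to plan her sample.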